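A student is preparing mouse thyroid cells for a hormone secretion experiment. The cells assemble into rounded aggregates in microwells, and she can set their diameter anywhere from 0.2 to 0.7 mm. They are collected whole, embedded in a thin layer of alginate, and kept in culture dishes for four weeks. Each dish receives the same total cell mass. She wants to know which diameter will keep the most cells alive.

Choose the small aggregates, about 0.2 mm across, as ordinary diffusion reasoning suggests.

Consider a sphere of radius R that consumes oxygen at rate q per unit volume, with diffusion coefficient D. At steady state, inward flow at radius r equals consumption inside it, so 4πr²D(dC/dr) = (4/3)πr³q. Integration gives a concentration drop from surface to center of qR²/(6D). A 0.7 mm sphere therefore needs about twelve times the drop that a 0.2 mm sphere needs.

This argument can mislead when thyroid is cut up and injected into the mouse spleen. There, circulation returns in about two days, while cutting to width d with injury depth t spares only about (1 − 2t/d)³ of the tissue. Pieces near 0.7 mm are then preferred, although findings vary among labs and need a local check.

Here the aggregates are collected whole, so t is effectively zero, and no blood supply will ever reach the dish. Diffusion remains the constraint. She should proceed with small aggregates and routine viability staining.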